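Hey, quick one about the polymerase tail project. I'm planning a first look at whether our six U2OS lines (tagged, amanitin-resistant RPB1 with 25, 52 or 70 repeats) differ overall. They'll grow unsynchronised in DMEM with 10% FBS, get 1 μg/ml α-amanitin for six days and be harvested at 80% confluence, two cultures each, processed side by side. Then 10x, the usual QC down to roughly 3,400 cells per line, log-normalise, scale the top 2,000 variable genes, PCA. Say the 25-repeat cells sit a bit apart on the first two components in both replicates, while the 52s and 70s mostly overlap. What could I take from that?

Serum keeps your cells cycling, so cycle stage may well shape the first components. Mostly, though, it spreads cells within every line. To displace the 25s, it would need a reproducible difference in phase proportions, which would itself be a difference between lines. Matched confluence and parallel handling make a culture or dissociation artefact unlikely, and comparing cells within each phase will show whether the shift goes beyond cycling.

The amanitin also triggers degradation of native RPB1, leaving each line dependent on its own transgene dose. A poorly expressing line could look different regardless of tail length, and the tags or clonal history could contribute too. Those effects can be large enough in one line, but are less likely to shift two independent 25-repeat lines the same way while leaving the other four together. Check that both move, and that the shift doesn't simply track UMI counts.

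With that, you can take it that the 25-repeat lines have a modest, reproducible difference in overall expression under these conditions, while the 52s and 70s are similar along the main axes. That is a sound first look, consistent with shortening the tail mattering more than extending it. It doesn't establish a mechanism or make 52 and 70 equivalent, so follow with the loadings and per-culture differential expression.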